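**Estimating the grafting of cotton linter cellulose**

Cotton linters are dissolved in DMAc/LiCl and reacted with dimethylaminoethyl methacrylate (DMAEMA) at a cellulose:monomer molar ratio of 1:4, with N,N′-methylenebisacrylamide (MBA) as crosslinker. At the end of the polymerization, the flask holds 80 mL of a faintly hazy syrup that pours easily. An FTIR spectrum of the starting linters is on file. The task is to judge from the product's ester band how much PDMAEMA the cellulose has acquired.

Fractionate the syrup before it meets water. Although it pours, it can carry abundant crosslinked PDMAEMA microgel. Direct precipitation encloses this in cellulose, and no extraction dissolves it. Apparent grafting can then be tenfold too high or more. At about 30 µm across, however, the particles are easily removed from solution.

Reserve some whole mixture. Dilute 10 mL to 50 mL with DMAc/LiCl (6.6 wt% LiCl), centrifuge at 1,450 × g for 10 minutes, and pass the supernatant through a 10–16 µm sinter. Precipitate the clear filtrate in 500 mL of deionized water. Soak this solid, the pellet and the reserved portion separately for five days, changing the water every two days, then vacuum-dry to constant mass.

Report R = I(1724 cm⁻¹)/I(897 cm⁻¹) for the soluble fraction, and give the microgel mass separately. The reserved portion reveals your own bias. The pellet should lack the 897 cm⁻¹ cellulose band; otherwise the soluble fraction may be unrepresentative. R is a relative index and does not prove covalent attachment.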